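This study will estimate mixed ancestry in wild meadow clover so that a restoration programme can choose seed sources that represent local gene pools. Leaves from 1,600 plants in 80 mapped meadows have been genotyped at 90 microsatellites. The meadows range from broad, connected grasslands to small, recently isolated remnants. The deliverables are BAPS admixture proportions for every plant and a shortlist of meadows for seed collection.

Any partition of meadows is also a partition of the plants within them, so BAPS log marginal likelihoods at the two levels are directly comparable when plants, loci and model are the same. We will use this to check the clusters on which admixture estimates depend. A conventional ceiling on K gives a coarse initialization in a sample this large, and a remnant gene pool missed as a result would have its ancestry credited to other sources.

Meadows will first be clustered as units, in ten runs with a ceiling of 30. Their best score will be the minimum acceptable for plant-level clustering. Replicated plant-level searches will then use ceilings of 100, 300, 500 and 800, extended if necessary until that minimum is met and improvement ceases. This schedule has little validation, so the scores will govern stopping. Where possible, another search will begin from the meadow partition.

Admixture will be estimated from the highest-scoring solution, after memberships have been compared between routes and small clusters screened for relatives. All ceilings and scores will accompany the shortlist.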